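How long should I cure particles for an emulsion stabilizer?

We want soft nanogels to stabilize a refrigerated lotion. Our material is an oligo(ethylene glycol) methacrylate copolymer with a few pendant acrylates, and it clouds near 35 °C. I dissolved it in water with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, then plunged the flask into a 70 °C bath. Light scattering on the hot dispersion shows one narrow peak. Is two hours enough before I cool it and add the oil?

Remake the batch by dissolving polymer, dithiol and amine together in tetrahydrofuran (THF) and dripping that solution into hot water. Heating the aqueous mixture can give a narrow peak without effective crosslinking, so your stabilizer may dissolve in the refrigerator. Chains collapsing from water probably leave the small reagents outside, while co-precipitation traps them by the acrylates. That explanation is unconfirmed, but I would not rely on a longer cure.

Find the acrylate content by NMR and allow half a mole of dithiol per mole of acrylate. Add this, followed by catalytic triethylamine, to polymer at about 0.5 mg/mL in THF. Promptly drip the solution into three volumes of vigorously stirred, salt-free water at 70 °C. Keep it there for two hours, vented in a fume hood because the THF boils off.

Before adding oil, record size and scattering intensity hot, cold and hot again. Nanogels swell and recover, whereas loose aggregates lose nearly all their signal on cooling. These amounts are starting points from one copolymer, so adjust dithiol and catalyst until yours survive.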